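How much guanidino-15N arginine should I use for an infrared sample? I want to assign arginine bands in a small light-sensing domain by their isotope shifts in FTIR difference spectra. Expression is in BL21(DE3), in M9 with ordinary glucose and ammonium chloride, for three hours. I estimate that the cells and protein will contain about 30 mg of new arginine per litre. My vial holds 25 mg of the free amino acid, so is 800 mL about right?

Arginine incorporation in non-auxotrophic E. coli rises sigmoidally with dose, whatever instrument reads the sample. It is low up to around 40 mg/L and climbs beyond 85% at 80–120 mg/L. Counting the arginine in biomass and relying on feedback inhibition underestimates the need, even with plenty of glucose and ammonium. In 800 mL, you would probably get mostly unshifted bands and might wrongly conclude that they are not from arginine.

Use 250 mL, which makes your vial 100 mg/L. If you need more protein, buy more label and keep that concentration. Add it when OD600 reaches about 0.6, induce after 30 minutes, and express for three hours at 37 °C.

Reports from different labs disagree, so measure enrichment before assigning anything. Digest a little protein and calculate heavy/(heavy + light) by mass spectrometry for peptides with one arginine, correcting for natural isotope overlap. If it is poor, test 40–160 mg/L in small cultures and take the lowest dose on the fitted plateau.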